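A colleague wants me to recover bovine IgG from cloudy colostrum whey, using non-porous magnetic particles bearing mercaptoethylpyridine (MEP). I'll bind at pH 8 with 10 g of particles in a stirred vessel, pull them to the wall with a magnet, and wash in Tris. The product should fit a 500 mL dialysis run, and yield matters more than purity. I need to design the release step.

Cloudy feed normally raises fears of clogging, but I have no packed bed or filter to block.

I'm less comfortable about unloading so much adsorbent into a fixed pool of liquid. Recipes developed under flow benefit from endless fresh solution. In a stirred pot, the product lingers beside vacant sites, and a lightly buffered liquid may be changed by the solid more than it changes the solid.

Ten grams in 500 mL is 20 mg/mL. With rabbit serum antibody at that concentration, the customary 50 mM acetate, pH 4, can strand over four fifths of what was captured. If bovine IgG behaves similarly, I'd lose most of the product and might decide that MEP is useless for whey. That is an extrapolation, and even the rabbit findings vary from lab to lab, so I need a pilot.

The pilot should vary acetate strength, which, along with particle concentration, can have more influence than pushing below pH 4. For rabbit antibody, 0.5 M can yield about three quarters at about 75% purity, probably owing to some mix of buffering and salt.

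I'll give loaded aliquots ten minutes in 0.05, 0.1, 0.5 and 1 M acetate, pH 4, at 20 mg/mL, then assay bovine IgG and inspect contaminants on a gel. I'll scale up the weakest buffer that gives enough, resuspend thoroughly, and budget a second dialysis run for a repeat elution instead of squeezing both into 500 mL.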